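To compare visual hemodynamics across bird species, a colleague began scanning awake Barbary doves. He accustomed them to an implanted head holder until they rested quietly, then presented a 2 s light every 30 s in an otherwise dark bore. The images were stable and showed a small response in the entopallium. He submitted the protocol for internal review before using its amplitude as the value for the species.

An averaged BOLD response arises from every trial, whether or not the animal saw the light. A dove comfortable enough to lie still in darkness may also be asleep, so this small amplitude could reflect closed eyes. Removing drowsy trials could leave too few to average.

I recommend giving the doves a reason to watch. In pigeons, the procedure is to withhold water overnight, offer about 0.2 ml for 1 s during each light without demanding a response, and restore free access afterward. Doves are smaller, so agree on the restriction and sip size with the veterinarian and ethics committee.

He need not sacrifice his stable images, because drinking barely moves a rigidly fixed skull when the lower jaw is free. He should record jaw movements, investigate pauses for sleep or satiety, and measure only independently localized entopallium, since rewarded cues engage many other regions.

Support comes from practical experience with pigeons, so he should verify eye opening and head displacement in doves. The amplitude will reflect light and water together. A strictly visual comparison also needs eye-monitored trials of each alone.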